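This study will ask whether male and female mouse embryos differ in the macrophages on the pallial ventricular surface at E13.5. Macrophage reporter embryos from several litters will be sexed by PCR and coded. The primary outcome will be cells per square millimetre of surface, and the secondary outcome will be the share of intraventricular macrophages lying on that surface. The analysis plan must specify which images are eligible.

Slide-mounted cryosections will be excluded, because they understate surface density in this tissue and shift cells away from their living positions. Identical processing of the sexes would not restore either value. Eligible confocal images will come from embryos fixed whole overnight in 4% paraformaldehyde at 4°C. Hemispheres will be vibratome-sliced at 500 µm in 1% agarose, and slices will be enclosed in further 1% agarose before immunostaining. This combination closely preserves both outcomes. We will calculate one value per embryo for each outcome and compare the sexes with litter as a random effect.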